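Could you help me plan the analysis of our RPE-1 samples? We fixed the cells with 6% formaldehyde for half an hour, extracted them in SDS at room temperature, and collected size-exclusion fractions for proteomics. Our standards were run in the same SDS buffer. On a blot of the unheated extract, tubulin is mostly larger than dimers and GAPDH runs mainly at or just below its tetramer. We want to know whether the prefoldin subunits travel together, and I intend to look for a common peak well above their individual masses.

Your plan is suitable. The time to doubt it is when the target lies in a compartment where crosslinking has not been established. In particular, complexes in or facing the mitochondrial matrix can separate into monomers in SDS despite strong fixation. Prefoldin is cytosolic, and your tubulin and GAPDH blot already shows suitable crosslinking in the cytosol, so you can proceed normally.

1. Heat the collected fractions at 95 °C to reverse the links, then prepare them for mass spectrometry.
2. Convert fraction number to apparent mass with your SDS standards. Allow some departure from the native mass, because denaturation changes a particle's dimensions.
3. Plot the six prefoldin subunits together and find their common peak.
4. Leave out void peaks and any peak at about twice the monomer mass or less.
5. Calculate the Pearson correlation for every pair of subunit profiles and take the median.

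A high median, together with a shared peak well above monomer size, supports the conclusion that the subunits travel as a complex.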